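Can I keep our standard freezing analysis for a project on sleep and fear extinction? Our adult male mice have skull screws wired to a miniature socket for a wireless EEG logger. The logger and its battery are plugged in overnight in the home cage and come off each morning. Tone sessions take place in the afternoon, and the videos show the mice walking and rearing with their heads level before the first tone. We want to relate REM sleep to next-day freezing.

The standard analysis thresholds video motion against human scoring, and its weakness is that a resting animal can pass for a freezing one. That becomes serious when head-mounted equipment makes mice prop it on the floor or wall, leaving observers equally unable to tell. Your logger and battery are off during testing, however, and the mice move and carry their heads normally. Go ahead as usual. Calibrate on blindly scored clips, confirm that immobility is low at baseline and increases with the conditioned tone, and keep the settings fixed across sessions.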